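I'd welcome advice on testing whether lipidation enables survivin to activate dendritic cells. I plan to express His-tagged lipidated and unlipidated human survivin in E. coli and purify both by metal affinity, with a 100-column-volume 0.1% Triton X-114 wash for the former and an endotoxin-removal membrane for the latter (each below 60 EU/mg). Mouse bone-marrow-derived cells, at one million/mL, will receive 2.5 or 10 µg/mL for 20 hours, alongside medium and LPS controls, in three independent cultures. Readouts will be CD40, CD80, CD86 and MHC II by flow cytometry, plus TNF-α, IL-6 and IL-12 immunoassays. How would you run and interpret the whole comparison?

These markers and cytokines report innate activation without identifying its trigger. Bacterial lipid attached to survivin would act through TLR2, while residual endotoxin would give similar readouts through TLR4.

The endotoxin limit corresponds to less than 0.15 EU/mL at the low dose and 0.6 EU/mL at the high dose, roughly 15 and 60 pg/mL of LPS. Such amounts might cause slight activation, but strong maturation generally takes considerably more. By comparison, the protein supplies roughly 130–550 nM of potential TLR2 ligand, an ample dose. If lipidation did nothing, both proteins should give responses near baseline or weakly above it.

The different cleanup methods could leave unequal endotoxin, and lipid or detergent could mask some in the assay. Mimicking strong activation at the low dose would probably require tenfold or greater underestimation, which is unlikely after such extensive washing. Residual Triton could instead harm cells and hide a response, but a detergent-free wash and buffer exchange should make this minor.

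The comparison can proceed as planned, using equimolar proteins, viability staining and gating on live CD11c-positive cells. The LPS control should include doses around 0.15 and 0.6 EU/mL, and parallel polymyxin B wells should suppress LPS while sparing the lipoprotein response. The likeliest result is dose-dependent marker upregulation and cytokine release with lipidated survivin, and little with unlipidated survivin. A response well above the matched LPS controls supports activation conferred by lipidation, while TLR2 blockade or knockout would establish the receptor.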